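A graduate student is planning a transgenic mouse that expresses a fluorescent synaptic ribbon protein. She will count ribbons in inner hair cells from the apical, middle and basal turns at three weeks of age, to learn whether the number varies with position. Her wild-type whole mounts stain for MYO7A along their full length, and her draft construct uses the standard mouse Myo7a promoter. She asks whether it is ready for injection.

**Question 1. When is this promoter a poor choice, and is this such a case?**

It is a poor choice when an experiment needs expression in basal outer hair cells, or evenly across all outer hair cells. The fragment follows the canonical Myo7a isoform, which fades in those cells toward the base, where another start site apparently supplies the protein. This student, however, is counting ribbons in inner hair cells. The canonical isoform provides most of their MYO7A, and the promoter drives strong expression in them. Including the basal turn does not change that, so her choice is reasonable.

**Question 2. How should she proceed?**

She should go ahead with the construct as drafted. Her target is already defined as inner hair cells in three turns at three weeks. She confirms that her plasmid holds the usual fragment from around the first exon, followed by the fusion coding sequence and polyA. The promoter is active in these cells within the first postnatal week, comfortably before she needs it. She then sends the construct for injection, genotypes the founders and establishes lines in the ordinary way. A Cre-dependent design would add breeding without solving any problem she has.

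**Question 3. What should she check before collecting her counts?**

She needs the routine validation due to any new line. At three weeks, she stains for MYO6 and images the three turns with the same settings. In each turn she records the fraction of inner hair cells that express the transgene, and divides its intensity by the MYO6 signal, which is steady along the cochlea. She identifies inner hair cells by their position in the single inner row, since the promoter can also label some outer hair cells, mainly at the apex. Once she has a line that labels the inner row reliably, she counts ribbons per cell and compares the turns as planned.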